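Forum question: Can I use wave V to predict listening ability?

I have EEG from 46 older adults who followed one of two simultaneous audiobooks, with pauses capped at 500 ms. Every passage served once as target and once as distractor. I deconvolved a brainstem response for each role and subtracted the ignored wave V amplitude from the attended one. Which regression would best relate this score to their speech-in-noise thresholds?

Best answer: A regression now could credit the brainstem with a relationship that belongs to cortex. Even half-second pauses evoke large, attention-dependent cortical offset and onset responses. Deconvolution spreads them into a slow shift under wave V, so your score may reflect unequal baselines.

Rebuild the score first. Filter the continuous EEG causally at 30–2000 Hz, but do not count on that to remove the shift. Locate silences over 490 ms in each book's separate audio. Zero the EEG wherever either book has one, keeping the timing intact, and deconvolve both responses from that same masked recording. Keep your repeated passages, because different stories can evoke unequal responses even in one voice.

Evidence on the shift is limited, so plot your own long negative lags before and after masking. Take the 4–9 ms maximum only when the baselines agree. Record each person's fraction zeroed, since heavy masking can shrink responses.

Then run a linear regression of threshold on the new score, bearing in mind that little attention effect may remain.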